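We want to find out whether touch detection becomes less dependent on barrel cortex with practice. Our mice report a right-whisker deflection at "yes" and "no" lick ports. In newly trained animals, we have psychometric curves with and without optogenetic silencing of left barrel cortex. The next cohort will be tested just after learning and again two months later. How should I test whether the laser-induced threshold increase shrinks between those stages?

A shrinking threshold effect could be reported as cortex becoming dispensable when only a choice bias had changed. Contralateral silencing can favour "no", and ipsilateral silencing can favour "yes", so the other hemisphere is no neutral control either.

At both stages, interleave left, right and simultaneous bilateral silencing with laser-off and off-brain light trials. Cover every amplitude, including zero. Match light per site and verify suppression each time, because weaker silencing would also mimic independence.

Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) by mouse, stage and condition. Threshold, −b0/b1, blends bias (b0) with sensitivity (b1). Check at each stage that the unilateral shifts in b0 and false alarms oppose each other and cancel bilaterally, since not every lab finds this pattern.

If they cancel, calculate each mouse's bilateral loss of b1 relative to laser-off, and test whether that loss changes with practice. Expect a much smaller effect than your present curves suggest, and choose the cohort size accordingly from pilot variability across animals.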